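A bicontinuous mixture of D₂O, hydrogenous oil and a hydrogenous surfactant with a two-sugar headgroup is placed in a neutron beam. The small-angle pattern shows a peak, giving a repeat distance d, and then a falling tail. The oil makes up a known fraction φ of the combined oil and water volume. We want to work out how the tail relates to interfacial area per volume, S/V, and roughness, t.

The hydrated sugars probably scatter unlike either liquid. One blurred step gives I = Kq⁻⁴exp(−q²t²), with K proportional to S/V. A distinct layer adds a roughly q⁻² term, so q⁴I gains a rising contribution. A one-step fit absorbs this by lowering t and inflating S/V.

Therefore, subtract an independently fixed background and test whether q⁴exp(q²t²)I is flat beyond the peak. Also compare S/V with the geometric estimate 14φ(1−φ)/d, since an excess suggests bias. With a plateau, report both values as apparent. Without one, withhold them and report d.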